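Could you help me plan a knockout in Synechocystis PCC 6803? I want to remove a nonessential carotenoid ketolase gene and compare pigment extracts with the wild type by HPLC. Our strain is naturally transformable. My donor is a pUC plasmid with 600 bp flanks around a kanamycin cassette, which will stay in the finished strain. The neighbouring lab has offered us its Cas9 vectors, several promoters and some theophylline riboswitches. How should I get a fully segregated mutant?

Use ordinary natural transformation followed by kanamycin selection. You do not need the borrowed parts.

The choice of promoter and riboswitch becomes critical when an edit must be markerless and Cas9 supplies the selection. The nuclease then has to stay nearly silent during transformation, yet become abundant enough to clear about twenty chromosome copies. That job calls for Ptrc with its leader and riboswitch B. Your cassette stays in the finished strain, so kanamycin will select for the altered chromosomes. With no nuclease in the cell, there is no expression level to balance.

1. Sequence the donor, and check that the replacement spares neighbouring genes and their promoters.
2. Grow the wild type in BG-11 to mid-exponential phase, then concentrate the cells in fresh medium.
3. Mix a few hundred microlitres with a few micrograms of donor, and incubate for about five hours in low light at 30 °C. Treat a second aliquot identically without DNA.
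4. Spread the cells on filters on nonselective BG-11 agar, and let them recover for about a day.
5. Move the filters to plates with about 10 µg/mL kanamycin. Expect colonies in one to two weeks, and none on the control.
6. Restreak several independent colonies on increasing kanamycin, up to about 50 µg/mL. Early colonies usually contain both alleles, so allow several passages.
7. Confirm both junctions by PCR. Also use primers inside the deleted region, with wild-type DNA as a positive control, and continue restreaking until the mutants give no product.
8. Grow the mutants briefly without kanamycin and repeat that PCR to check that the wild-type allele does not return.
9. Extract pigments from independent mutants and the wild type, grown under matched light without antibiotic.

The pUC donor does not replicate in Synechocystis, so no curing step is needed.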